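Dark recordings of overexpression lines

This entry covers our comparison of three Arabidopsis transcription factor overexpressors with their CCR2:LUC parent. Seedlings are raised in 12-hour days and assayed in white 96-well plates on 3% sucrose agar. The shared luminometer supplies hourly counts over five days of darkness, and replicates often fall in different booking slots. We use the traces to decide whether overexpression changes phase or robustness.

1. Load wells only on the day recording begins, late in the light period, and start at dusk. Leaving plates to settle seems gentle, but one to three further light/dark cycles can progressively damp rhythms and delay them by about an hour apiece.
2. Sow six days before each booking. This matches both age and time in wells, so scheduling cannot masquerade as genotype. If a slot moves, sow again.
3. Before adopting any protocol that requires a wait, test equally old controls after zero to three cycles in wells. The guidance comes from a single laboratory, so we need our own check. Keep the stay minimal and add seedlings to cover losses, which may reach a quarter.
4. Use FFT nonlinear least squares on a fixed window of at least three cycles, and score the second peak. Damping makes different windows hard to compare.
5. Record the percentage unfitted and the inclusive relative amplitude error (RAE): (total of fitted RAEs + number unfitted) / number of seedlings. Higher values mean weaker rhythms. Excluding failures makes a fading line look sound.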